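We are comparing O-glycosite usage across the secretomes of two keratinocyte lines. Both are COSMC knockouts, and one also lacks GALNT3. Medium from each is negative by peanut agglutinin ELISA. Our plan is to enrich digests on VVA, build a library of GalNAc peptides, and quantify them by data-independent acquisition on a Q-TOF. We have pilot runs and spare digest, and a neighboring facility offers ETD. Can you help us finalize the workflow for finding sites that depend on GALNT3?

Build the library from a search that allows Hex1HexNAc1 (+365.1322 Da) together with HexNAc (+203.0794 Da). Both should be variable on serine and threonine, free to occur on the same peptide, and numerous enough to cover all its sites. Library-based extraction only measures what you put in the library.

This matters because both lines retain C1GALT1, the core 1 synthase gene, and have lost only the enzyme's chaperone. They may still make a small amount of core 1, which MS can register when the ELISA cannot. A GalNAc-only library would omit that share of a site's signal and portray the secretomes as purely Tn. Support for this is limited and reports conflict, so try the following on spare digest from each line first.

1. Replace VVA with Jacalin. It captures Tn and core 1, whereas VVA may leave core 1 peptides behind. For that reason, their absence from a VVA pilot would tell you little.

2. Unless you desialylate, extract the traces at m/z 274.092 and 292.103. A signal means the library search also needs sialylated entries, each NeuAc contributing 291.0954 Da.

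3. Vet the core 1 entries in narrow-window spectra. Look for an offset of 162.0528 Da from the matching all-Tn precursor and a coeluting fragment at m/z 366.140. In wide windows, that fragment could come from other glycopeptides.

4. Send the important peptides for ETD. Composition alone cannot separate core 1 and a second site bearing Tn from a single galactosylated core 3. Record any unlocalized assignments as ambiguous.

5. Examine unmatched features for further hexose differences, along with intact spectra of any proteins you purify. Ratios between glycoforms will be approximate, owing to their different ionization efficiencies.

If your comparison requires a background without any core 1, rebuild the pair on a C1GALT1 knockout and confirm the secreted glycans directly.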